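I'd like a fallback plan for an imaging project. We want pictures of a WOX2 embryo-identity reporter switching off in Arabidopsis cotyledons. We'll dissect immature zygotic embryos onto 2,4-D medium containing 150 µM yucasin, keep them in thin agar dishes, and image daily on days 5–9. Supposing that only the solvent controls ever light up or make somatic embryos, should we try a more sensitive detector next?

Before changing instruments, consider that you would be interpreting an absence after days of continuous treatment. Cells that have been killed are as silent as cells in which one pathway is off. Something comparable happens when adult mouse hypothalamic neurons lose an inhibitory receptor subunit: daily rhythms vanish, but the neurons can also be dying, probably of overexcitation.

Your dark cotyledons could likewise be dead ones. No detector would help, and you might wrongly decide that embryo identity never arises without auxin synthesis.

Direct plating on yucasin can kill every freshly dissected embryo, although the effect is poorly documented and its cause unknown. Look first for bleached, arrested explants, and call the run inconclusive if survival is uncertain. Then repeat with one day on yucasin-free induction medium before transferring both groups. Treatment will still begin about five days ahead of the reporter. In surviving explants, expect weak signal on days 6–7, followed by the fading you want.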